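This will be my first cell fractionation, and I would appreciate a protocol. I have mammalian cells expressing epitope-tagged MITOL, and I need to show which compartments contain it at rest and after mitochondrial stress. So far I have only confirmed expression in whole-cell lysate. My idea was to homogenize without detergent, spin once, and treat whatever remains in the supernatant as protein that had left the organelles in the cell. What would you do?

I would plan for MITOL to come off the mitochondria while you handle the sample. It seems safe to assume that a protein with four membrane-spanning segments will pellet, yet overexpressed, tagged MITOL can give a strong cytosolic band from resting cells in which it looks mitochondrial. Your design would mistake that for biology. The suspected culprit is p97/VCP, an ATPase that pulls proteins from membranes and may remain active after lysis, even with protease inhibitors present.

First, add NMS-873, which inhibits p97, directly to chilled lysis buffer. A sensible initial concentration is 10 µM. Giving it to the cells beforehand would suppress true stress-induced movement. For every condition, also homogenize a matching sample in vehicle buffer, and handle both briskly on ice.

Next, spin out the nuclei and set aside some input. Centrifuge the rest at 3,000 × g to get fraction A, which is rich in mitochondria but includes peroxisomes. Take its supernatant to 100,000 × g to get the peroxisome-rich pellet B. The liquid left over is C.

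Then run equal cell equivalents of all four samples, and detect MITOL together with TOM20 for mitochondria, PMP70 for peroxisomes and LDH for cytosol. B should be almost devoid of TOM20. For MITOL, A + B + C should equal the input. The proportion released is C/(A + B + C), while the peroxisome-rich proportion of pelleted protein is B/(A + B). Keep these numbers apart, and remember that neither pellet is a pure organelle.

Finally, compare the buffers. If the inhibitor shrinks the proportion released, loss during handling is likely. If it does not, run a dose series and check whether C grows with standing time. The inhibitor and sequential spins yield usable fractions in combination, but the drug has not been shown to be responsible. Before calling any soluble signal real, look for dispersed MITOL in intact cells, ideally using an endogenous tag.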